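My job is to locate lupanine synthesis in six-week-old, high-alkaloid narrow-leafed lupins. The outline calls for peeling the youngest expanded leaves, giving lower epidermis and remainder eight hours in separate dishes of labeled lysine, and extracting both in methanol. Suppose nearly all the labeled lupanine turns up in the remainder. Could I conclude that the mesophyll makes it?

I would be arguing from absence in a piece kept outside its normal setting. An empty sample might never have made the compound, or might have stopped making or holding it once removed.

These peels are known to lose nearly all their alkaloids within six hours in medium, though the cause isn't known. So I could get that result even with a highly productive epidermis. Besides, my remainder includes the upper epidermis. I couldn't credit the mesophyll.

I'll feed intact leaves 5 mM labeled lysine through the petiole, and peel and freeze three each at 0, 6, 10, 18 and 24 hours. I'll ask which fraction leads in labeled lupanine and percent labeling, and whether its lysine supply explains that. Then I'll check the location against lysine decarboxylase expression in fresh tissue.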